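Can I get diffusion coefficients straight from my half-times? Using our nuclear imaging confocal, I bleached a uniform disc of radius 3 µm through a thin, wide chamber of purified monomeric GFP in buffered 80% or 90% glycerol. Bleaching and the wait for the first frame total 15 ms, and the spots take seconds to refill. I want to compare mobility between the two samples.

A single-component analysis is standard, though it can mistake a small slow pool for a change in overall diffusion. That concern arises in nuclei, where labs disagree about whether free GFP has such a pool. Your protein is purified and in uniform solution, with nothing to hold a subset back, and your bleach is far shorter than recovery.

So yes, use D = 0.224w²/t½, where w is the disc radius and t½ is the recovery half-time. Check the residuals of a one-component fit as usual, and compare D across independent preparations.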